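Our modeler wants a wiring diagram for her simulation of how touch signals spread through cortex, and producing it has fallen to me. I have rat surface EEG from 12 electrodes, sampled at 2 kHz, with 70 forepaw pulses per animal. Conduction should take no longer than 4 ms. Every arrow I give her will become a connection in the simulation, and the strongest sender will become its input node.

The standard shortcut is one General Linear Kalman Filter across all pulses, but at 2 kHz with constants around 0.02 it can invent arrows and miss the sender while fitting well. Her simulation would inherit those errors. I'll fit pulses individually, using eight lags and 0.02 for both constants, then average their squared partial directed coherence. I must tell her that the peaks will lag, so she shouldn't read conduction times from them. Since these values are only lightly tested, I'll check that contralateral forepaw cortex leads under neighboring settings too.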